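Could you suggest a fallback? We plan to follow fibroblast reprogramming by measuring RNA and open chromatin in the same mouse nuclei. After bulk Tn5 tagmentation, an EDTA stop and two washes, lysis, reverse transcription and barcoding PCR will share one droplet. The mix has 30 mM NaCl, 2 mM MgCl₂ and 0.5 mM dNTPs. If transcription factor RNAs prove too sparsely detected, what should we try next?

Before adjusting anything, consider that your sample will spend a long time enclosed with whatever remains from the previous step. Active leftovers keep converting their substrate, and you end up measuring their products. Plant biologists meet this when they apply a chitin fragment to Medicago roots: root enzymes chop it up during the assay, making the plant seem less sensitive than it is.

Your likely leftovers are Tn5 and free adapters. The obvious adjustments, more magnesium or longer reverse transcription, do recover more RNA, but both lower the fraction of chromatin reads in peaks (FRiP). Magnesium apparently restarts Tn5 on DNA freed by lysis, and the adapters may prime stray amplification. You could mistake that diffuse signal for chromatin loosening during reprogramming.

So go to 4 mM MgCl₂, but put two suppressors in the master mix before encapsulation. Use a decoy duplex that your primers cannot amplify, at 1 µM in the droplet, and an adapter-complementary oligonucleotide with a blocked 3′ end, at 0.5 µM. Start with 90 minutes at 42°C. At equal sequencing depth, look for the higher RNA yield with FRiP close to that of your original mix.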